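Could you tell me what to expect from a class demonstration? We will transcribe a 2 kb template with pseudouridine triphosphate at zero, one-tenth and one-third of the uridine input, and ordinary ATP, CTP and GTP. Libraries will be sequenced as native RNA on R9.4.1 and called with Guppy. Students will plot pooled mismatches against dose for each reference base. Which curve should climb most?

You needn't fear that copying into cDNA will erase the modification, because the RNA strand itself passes through the pore.

Sorting errors by letter does give me pause when the instrument reads several letters together. An unreliable letter can collect the errors caused by another, probably because its calls are easily tipped. On this platform, biotinylated C raises mismatches chiefly at U, which is why unknown modifications call for ranking individual positions against controls.

For the plot to point to the wrong base in that way, though, the modification must be somewhere other than U. Your only analogue replaces uridine, and pseudouridine is known to give a dose-dependent increase mostly at reference U with this pore and caller. Expect the U curve to start highest, since U is poorly called even without modification, and to climb most. Have the students pool and plot just as you intended.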